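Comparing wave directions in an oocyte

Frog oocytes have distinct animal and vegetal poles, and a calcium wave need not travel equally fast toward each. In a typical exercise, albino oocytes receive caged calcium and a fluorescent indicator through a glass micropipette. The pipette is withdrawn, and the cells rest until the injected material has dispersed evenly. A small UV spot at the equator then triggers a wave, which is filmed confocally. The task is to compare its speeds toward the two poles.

Such movies arise as liberated calcium triggers further release from stores, while buffers, including unspent cage, restrain the advancing front. Anything that renews those buffers at one location can distort a comparison of directions. This is the concern in a small cell attached to a whole-cell pipette, which removes native buffers and probably forms a sink by continually delivering fresh chelator. In that arrangement, the remedy is to load AM esters and leave the cell unpatched.

These oocytes, however, were separated from the pipette well before the flash. They hold a fixed, dispersed dose and have no external reservoir, so there is no reason to change the loading method.

Analyze the movies in the ordinary way. Calculate (F − F₀)/F₀, taking F₀ as each pixel's mean before the flash, and find the half-rise time at successive distances toward each pole. The slope of distance against time gives each speed. Compare the two within each oocyte, and report the injected dose, since cage and dye still contribute buffering.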